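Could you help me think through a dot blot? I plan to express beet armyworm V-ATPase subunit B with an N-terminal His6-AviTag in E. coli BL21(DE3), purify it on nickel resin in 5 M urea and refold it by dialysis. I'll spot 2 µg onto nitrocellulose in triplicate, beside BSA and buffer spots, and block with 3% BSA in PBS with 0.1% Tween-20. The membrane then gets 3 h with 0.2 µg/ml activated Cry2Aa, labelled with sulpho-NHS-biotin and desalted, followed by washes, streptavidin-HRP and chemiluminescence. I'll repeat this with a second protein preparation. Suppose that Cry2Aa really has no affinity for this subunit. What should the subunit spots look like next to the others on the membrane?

With no affinity, you would expect the subunit spots to be as blank as BSA and buffer. Refolded protein can hold a little probe nonspecifically, although BSA and Tween limit that. The larger problem is the AviTag, which E. coli's own BirA partly biotinylates even without overexpression. That biotin is covalent and survives urea and dialysis. Each spot holds roughly 35 pmol of subunit, so even 1% modification gives streptavidin-HRP an easily detected target.

Expect clearly positive subunit spots beside blank controls, in both preparations, without any Cry2Aa binding. A membrane processed without toxin should light up similarly. To test binding, remove the AviTag or detect with an anti-Cry2Aa antibody.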